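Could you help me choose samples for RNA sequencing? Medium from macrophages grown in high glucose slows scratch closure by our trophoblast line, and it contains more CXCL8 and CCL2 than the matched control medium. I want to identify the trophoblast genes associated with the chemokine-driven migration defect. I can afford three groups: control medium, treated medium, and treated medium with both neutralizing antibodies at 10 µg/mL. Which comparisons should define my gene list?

Your gene list depends on whether the third group actually recovers. Trophoblasts appear to need some CXCL8 and CCL2, although an excess slows them. At 10 µg/mL you could be sequencing cells deprived of both, and mistake deprivation for reversal. Find a dose that removes only the surplus before collecting RNA.

First, measure each chemokine in your paired batches and calculate 1 − control/treated. A fourfold rise suggests neutralizing about three quarters. This untested estimate can rank batches, but it cannot give you an antibody concentration.

Next, run scratches at 0, 0.125, 0.25, 0.5, 1 and 2 µg/mL, with each antibody alone and with the pair, which may need less of each. Move the range to suit your antibodies and chemokine load, keeping steps no wider than twofold. Run everything in both media, with isotype wells matched for total IgG, and add a serum positive control.

Using percentage closure, score rescue as (treated with antibody − treated with isotype)/(control with isotype − treated with isotype). Pick the lowest dose that comes close to 1 and leaves control closure intact. If rescue vanishes higher up while controls slow and isotype is inert, you have probably overshot. If you see only slowed controls, explore lower and intermediate doses.

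Confirm your choice and the doses on either side in the independent batches you will sequence, retitrating any with different chemokine levels. Also add graded recombinant chemokines to control medium, because support for the bell-shaped response is limited and indirect.

Then sequence control with isotype, treated with isotype, and treated with the rescuing dose, including batch in the model. Your candidates are genes that change with treated medium and return toward control with antibody. They are associated with restored migration, and any follow-up on invasion will need its own titration.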